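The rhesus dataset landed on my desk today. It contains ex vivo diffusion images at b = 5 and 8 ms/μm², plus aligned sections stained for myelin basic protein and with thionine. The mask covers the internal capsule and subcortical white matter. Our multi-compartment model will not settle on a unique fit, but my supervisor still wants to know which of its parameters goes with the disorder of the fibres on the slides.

I can avoid fitting the model by asking which simulated change resembles the observed one. But which observed change? My instinct is to take the slope on myelin dispersion. Yet the disordered subcortical voxels are probably also the palest. That slope would include a little loss of spherical mean, and little else distinguishes fewer axons from fanned axons. I should expect a convincing but spurious win for extra-axonal space.

So I need area fraction and dispersion from both stains, centred and entered together with an intercept, predicting l=0 and l=2 per shell. I will multiply the myelin dispersion coefficients by its 0.1th to 99.9th percentile span for Δy, and bootstrap its covariance C.

Then about 20,000 prior simulations will give me each parameter's or fraction swap's derivative mean μ and covariance Σ at my baseline. I will score Δy against N(aμ, a²Σ + C), integrate out the signed size a, and normalise.

This has had little testing, so I will rerun with dispersion alone for comparison and check the winner's chi-squared distance.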